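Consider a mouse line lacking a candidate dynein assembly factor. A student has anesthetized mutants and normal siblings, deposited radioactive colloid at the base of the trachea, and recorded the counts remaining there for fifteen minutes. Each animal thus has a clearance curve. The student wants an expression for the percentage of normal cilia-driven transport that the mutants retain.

Repeat the measurement in both genotypes, depositing tracer immediately after euthanasia and keeping the bodies horizontal at 37°C. The reason follows from what moves the tracer.

Define percent cleared as P(t) = 100 × [1 − N(t)/N(0)], where N is the count remaining. Its initial slope, usually fitted over five minutes, is S = C + A(C). Here C is ciliary transport, and A is the extra transport from expiratory airflow.

With healthy cilia, A is small. With immotile cilia, C is zero but A can reach about four-fifths of the normal rate. The live ratio therefore makes total failure look mild.

Subtracting the live immotile rate leaves C + A(C) − A(0). This recovers C in general only if A is constant, which it is not.

Ending breathing sets A to zero while cilia continue beating. Then S ≈ C, so retained transport is 100 × S(mutant)/S(control).

Laboratories disagree about these premises, so test them: after death, normal mice should approach their live slope and known immotile mice should approach zero. Proportionality to partial ciliary function remains unproven.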